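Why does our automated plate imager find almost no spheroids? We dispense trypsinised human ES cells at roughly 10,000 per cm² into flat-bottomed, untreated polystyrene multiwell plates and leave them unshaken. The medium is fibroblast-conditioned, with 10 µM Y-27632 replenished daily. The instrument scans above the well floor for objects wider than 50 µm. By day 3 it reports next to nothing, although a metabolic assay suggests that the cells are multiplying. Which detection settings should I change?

Move the focus down to the floor and look for single cells. With that medium and continuous Y-27632, sparse human ES cells can adhere to untreated polystyrene and keep self-renewing, mostly unconnected. Lowering the size threshold while scanning above them will not help.

Besides improving survival, your supplement blocks ROCK, the kinase that maintains myosin II activity at cell junctions. Cohesion drops, and attachment becomes possible for reasons still unknown. The plate and medium matter just as much. Your cells would fail to attach in mTeSR, and would remain in colonies if you coated the wells with Matrigel.

If you need embryoid bodies, omit the inhibitor, use unconditioned medium, and put about ten million cells in an untreated 10 cm dish. If separate cells are useful, do the following.

1. Keep your dissociation, density, medium and uninterrupted 10 µM dose.
2. Scan the bottom on days 2–3, with the software set for compact cells with large nuclei.
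3. Replate every 3–4 days, since little clusters emerge around day 5. Allow a bit over 30 hours per doubling, slightly longer than on Matrigel.
4. Label Oct3/4 and E-cadherin. Among Oct3/4-positive cells, calculate the fraction with a line of E-cadherin at a shared border. This is the cell contact index. Whole-well intensity is no substitute, because the protein can remain after junctions go.
5. Score about 50–100 cells in at least five areas, in three independent runs, and compare with colony wells to tune dose and density.
6. Verify Oct3/4, Nanog and the ability to form all three germ layers. Colonies should also reappear on Matrigel once the drug is removed.

The evidence is limited to one lab and includes no karyotypes, so look at a well by eye before reprogramming the imager. Do not assume that it extends to ultra-low-attachment plates, shaking, heavy seeding, short drug pulses or iPS cells.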